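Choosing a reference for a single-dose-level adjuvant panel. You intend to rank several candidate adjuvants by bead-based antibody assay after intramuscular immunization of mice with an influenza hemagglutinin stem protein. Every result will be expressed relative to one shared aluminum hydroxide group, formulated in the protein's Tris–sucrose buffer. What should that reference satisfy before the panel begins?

The customary check is nearly complete adsorption, but it passes formulations of poor potency. Stem protein on alum gives lower titers and weaker protection in NaCl-free Tris–sucrose than with 140 mM NaCl, at equal pH and with over 90% bound in both. The gain might come from aggregation of the alum, or just as plausibly from making a very hypotonic injection nearly isotonic. With a shared reference, one weak group inflates every ratio in the panel.

To diagnose the problem, multiply each component's NaCl concentration by its share of the injection volume and add the results, counting the adjuvant stock too.

To correct it, bring the finished mixture to 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. PBS also outperforms the salt-free buffer, despite binding only 70–80% of the protein. Remeasure adsorption in the buffer you will inject, and verify potency from mouse IgG at a limiting antigen dose.

Use the salt-containing group as the denominator for all candidates.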